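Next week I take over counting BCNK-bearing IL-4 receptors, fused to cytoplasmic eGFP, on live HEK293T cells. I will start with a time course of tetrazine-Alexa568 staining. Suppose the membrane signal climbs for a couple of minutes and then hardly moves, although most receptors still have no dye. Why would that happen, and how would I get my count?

That pattern is established for one site on this receptor. A fast burst yields to a climb more than ten times slower, so five minutes on ice with 1.6 µM labels about a fifth. Calling that saturation would undercount the protein.

The cause is unsettled. Charged dye might cross the sugar coat slowly, or leftover free BCNK might use it up, but these are untested ideas. Heating achieves little, and raising the dose brings smaller gains and abnormal-looking cells.

Since experience differs from lab to lab, I'll measure the fraction here at 2, 5 and 30 minutes, with BCNK-free cells for background. Fluorescence correlation spectroscopy at my imaging settings will give the brightness of eGFP and of dye (100 nM, first reacted for 30 minutes with 500-fold excess BCNK). Dividing membrane count rates from 15-40 cells by those values gives molecule numbers, and the fraction is dye/(eGFP/0.8). I'll also confirm that fully labeled, saturating 1:1 ligand reads 100% on receptor lacking BCNK, since overcounted eGFP mimics poor labeling.

This can reveal a shortfall but won't explain it. If healthy cells label almost fully, I'll take the shortest time that suffices. Otherwise I'll freeze the protocol and divide counts by my fraction.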